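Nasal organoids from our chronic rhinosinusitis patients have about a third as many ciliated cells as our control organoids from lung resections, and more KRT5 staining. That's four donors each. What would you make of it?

The patient cultures look less differentiated, but you can't yet attribute that to rhinosinusitis, because disease and tissue site are completely confounded. My first suspect is the comparison itself. In Matrigel, lung organoids expand hollow, whereas swab-derived nasal ones often stay solid and ciliate poorly, probably because inward-facing cilia lack room. Collection method, passage and donor age may differ too. More KRT5 and fewer cilia may also be one finding, with cells remaining basal.

Check your images for lumens. If the nasal organoids are mostly solid, try four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin to open them, then 6 to 10 days in complete PneumaCult-ALI with 10 µM DAPT. This may not work in every lab, so run a direct switch alongside, and treat controls identically.

Next I'd consider slower maturation. Compare both groups in one batch at matched passage and density, sampling at about three and five weeks. If the patient cultures catch up, it is a delay.

A real disease effect is plausible, since basal cell expansion and impaired differentiation occur in rhinosinusitis, particularly with polyps. The deciding experiment is to add four to six healthy nasal donors, sampled from the same site in the same way. Volunteer brushings suit brushed patients, while septoplasty or pituitary surgery can supply surgical controls. If healthy nasal organoids resemble your patients', site explains the gap. If they ciliate well, disease becomes the likely explanation.

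Meanwhile, stain existing material for FOXJ1, p63, MUC5AC and KRT13 to distinguish basal persistence from goblet or squamous differentiation. Count cells per total nuclei, blinded and in similarly sized organoids, and treat each donor as one replicate. Record polyp status and steroid use too.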